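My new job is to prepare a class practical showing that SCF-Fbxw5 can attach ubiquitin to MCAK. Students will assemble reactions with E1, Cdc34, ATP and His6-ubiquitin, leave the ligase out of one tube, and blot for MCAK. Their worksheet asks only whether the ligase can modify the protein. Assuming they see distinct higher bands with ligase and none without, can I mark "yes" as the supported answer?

Seeing MCAK next to His6-ubiquitin makes me pause, because this ligase modifies it much faster with untagged ubiquitin. That would matter if the class were ranking MCAK against other proteins, or calling it a poor substrate on the strength of a faint lane.

But the worksheet asks only whether modification is possible, and the result I'm considering is a distinct signal that depends on the ligase. MCAK does give such a signal with His6-ubiquitin. However slowly those bands accumulate, their presence answers the question, so I have no reason to buy another reagent or double the number of tubes.

I'll have each pair mix 0.2 µM MCAK, 75 µM His6-ubiquitin, 170 nM E1 and 0.25 µM Cdc34. One tube will receive 0.05 µM neddylated ligase and the other buffer. They'll add ATP, incubate at 30°C for 15 minutes, and load the samples side by side.

I'll keep the practical as designed and give full marks for "yes" backed by those two lanes.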